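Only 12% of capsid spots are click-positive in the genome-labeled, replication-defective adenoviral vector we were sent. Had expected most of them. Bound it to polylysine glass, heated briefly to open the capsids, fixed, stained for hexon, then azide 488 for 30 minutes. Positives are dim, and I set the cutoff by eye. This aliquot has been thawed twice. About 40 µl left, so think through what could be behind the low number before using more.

I suspect the genomes carry little label. These vectors usually grow in HEK293 or HER911 cells, where EdC labels viral DNA poorly, which better staining can't fix. Before using more, I'll ask the sender for the producer line, nucleoside and labeled fraction. My cutoff could also hide genomes, so I'll compare background-subtracted 488 intensity at every hexon spot with random positions.

If the labeling checks out:

- Capsids may not have opened enough. I'll compare unheated, current and longer heating, using 1 to 2 µl each.
- The click may be weak. I'll try fresh ascorbate, THPTA and picolyl azide for an hour, alongside EdU-labeled cells, and set the cutoff at the 99th percentile of a no-copper control.
- The prep may contain empty particles. A DNA counterstain should help distinguish them from unlabeled ones.

Two thaws are an unlikely cause, but I'll aliquot next time. If it was EdC in those lines, or nothing helps, I'll request a batch labeled with 50 µM vinyl-deoxyuridine (VdU), piloted in their producer cells. That needs the intercalating acridine orange tetrazine AO-6MT, since azides won't detect VdU and ordinary tetrazines react poorly.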